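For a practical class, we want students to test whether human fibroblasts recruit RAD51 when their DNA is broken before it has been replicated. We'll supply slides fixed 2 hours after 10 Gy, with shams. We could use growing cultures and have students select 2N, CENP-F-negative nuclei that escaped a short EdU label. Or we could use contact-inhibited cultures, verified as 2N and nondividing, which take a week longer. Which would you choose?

The choice turns on whether a cell's condition when examined is a fair guide to its condition when treated. In a population that is still progressing, the two can differ, and a consequence of the old condition gets blamed on the new one.

On the growing slides, some selected nuclei will probably descend from cells irradiated in G2 or mitosis. Their DNA was already replicated when it broke, so they took up no EdU, and division has since restored them to 2N. The checkpoint is no guarantee against this. Students could conclude that unreplicated DNA recruits RAD51 from cells that show nothing of the kind.

I'd spend the extra week, since without division nothing can be carried over. Just describe the result as applying to resting cells. If you want the class to draw conclusions about cycling G1 as well, the growing cultures need partners with mitosis blocked. Prepare sham and irradiated slides with vehicle or 50 ng/mL nocodazole, maintained from 1 hour before irradiation to fixation. Have students confirm foci in the drug-treated S/G2 cells, skip mitotic and 4N cells when scoring G1, and accept a G1 response only if the blocked slides show it too.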